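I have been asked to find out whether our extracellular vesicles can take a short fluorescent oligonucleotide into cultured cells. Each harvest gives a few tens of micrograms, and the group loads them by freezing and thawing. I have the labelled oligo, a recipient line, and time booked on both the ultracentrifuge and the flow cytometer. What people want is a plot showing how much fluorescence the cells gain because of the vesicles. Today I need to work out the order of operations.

I will put the whole loading mixture on the cells without pelleting it. My instinct is to clear away unbound oligo first, but at this scale a single ultracentrifugation can cost almost all the signal on the vesicles. I could not then tell a poor carrier from an empty tube.

That means I must measure what unbound oligo does alone. I will load 15–50 µg of vesicles with 1 nmol in 20 µL of DMEM, then add it all to about 100,000 cells in a final 250 µL of medium with vesicle-depleted serum. My control gets identical buffer and 1 nmol without vesicles, also 4 µM. I match the input because most oligo probably never loads. Untreated and lipofected wells complete the plate.

After four hours I will wash the cells, subtract the control's fluorescence from the vesicle sample's, and record the percentage positive. Evidence on spin losses is limited, so if anyone wants a cleanup, I will first compare fluorescence on latex capture beads before and after it.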